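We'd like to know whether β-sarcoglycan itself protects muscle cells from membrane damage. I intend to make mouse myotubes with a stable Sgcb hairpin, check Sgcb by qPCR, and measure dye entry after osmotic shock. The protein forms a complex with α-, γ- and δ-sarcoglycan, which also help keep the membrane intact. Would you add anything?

I would add qPCR and membrane staining for the other three sarcoglycans, as your hairpin could deplete them unnoticed. In larval fly motor neurons, Rbp RNAi lowers its partner unc-13's mRNA by around half and active-zone Unc-13A by around two-thirds, possibly through shared regulation and assembly. Test your myotubes against equally differentiated control-hairpin cells, using enough independent cultures to reveal a 30–50% reduction. If confidence intervals exclude meaningful partner losses, treat β-sarcoglycan as the best explanation for extra dye entry. If any partner is down, write it up as a combined perturbation.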